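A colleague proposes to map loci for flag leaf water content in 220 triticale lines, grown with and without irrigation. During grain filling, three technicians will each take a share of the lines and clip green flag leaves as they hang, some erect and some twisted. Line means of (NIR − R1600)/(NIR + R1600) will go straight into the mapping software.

As written, this could map leaf twisting, because posture may decide which face gets clipped. Durum flag leaves read wetter on this index from the lower face, which I suspect reflects a difference in structure or composition. To see what triticale does, scan both faces of about 20 leaves per water regime and compare the paired gap with the regime gap. Do likewise for PROSPECT 5 equivalent water thickness before using it to rescue any mixed scans. I would approve the plan once it requires one recorded face, the upper, for all 220 lines.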